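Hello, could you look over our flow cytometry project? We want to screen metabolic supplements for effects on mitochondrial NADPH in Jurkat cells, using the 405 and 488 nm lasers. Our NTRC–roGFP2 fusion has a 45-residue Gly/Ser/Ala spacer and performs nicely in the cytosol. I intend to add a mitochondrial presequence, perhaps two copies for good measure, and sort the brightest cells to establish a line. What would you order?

Order a version with the spacer cut to 30 residues, behind one ordinary COX8 presequence. The 45-residue spacer can leave this sensor glowing in the cytosol, and your cytometer would count those cells as successes. Shortening permits mitochondrial accumulation without sacrificing the NADPH response, whereas doubling the presequence is an untested remedy. Get the original length too, with the same single presequence. The support for this is limited, so examine both under a microscope against a mitochondrial marker before sorting, and keep one that localizes and responds to altered NADPH supply.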